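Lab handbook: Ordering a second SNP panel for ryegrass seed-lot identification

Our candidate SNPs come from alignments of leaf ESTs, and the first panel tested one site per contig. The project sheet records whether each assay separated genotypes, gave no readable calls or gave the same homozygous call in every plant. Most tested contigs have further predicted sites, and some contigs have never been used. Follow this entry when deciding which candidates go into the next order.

All predicted SNPs on a contig come from one set of reads. If one site proves monomorphic, the faulty reads or rare haplotype behind it may underlie the others. Assay failure is probably local, such as an intron under an oligo.

1. Label tested contigs polymorphic, failed, monomorphic or probably paralogous (heterozygosity above about 0.9). A single "unsuccessful" label hides the most useful distinction.
2. Fill the order from failed and unused contigs equally, because they yield about equally well. Move away from failed oligo sites to escape the original obstacle.
3. Take monomorphic contigs last, whatever their design scores, which cannot show that a site varies. Allow about three assays per marker where you would otherwise allow two.
4. Prefer at least three minor-allele reads, ideally from different plants, even for favourite genes. This untested precaution should exclude some errors, but favours common alleles.
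5. Afterwards, record assay success and the polymorphic fraction of working assays for each label, with binomial confidence intervals. The evidence for these allowances is limited, and ryegrass may differ.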